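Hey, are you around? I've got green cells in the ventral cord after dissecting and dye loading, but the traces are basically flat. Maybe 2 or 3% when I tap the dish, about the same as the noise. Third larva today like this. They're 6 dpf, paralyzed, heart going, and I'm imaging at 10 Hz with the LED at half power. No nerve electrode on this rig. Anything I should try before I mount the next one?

My best bet is that the fish aren't swimming, since a dish tap is an unreliable stimulus after dissection. Try these on the current larva:

1. If you dissected in tricaine, wash with fresh Ringer's for 10 to 15 minutes, maintaining paralysis. Residual anesthetic silences the cord while the heart keeps beating.
2. Record while giving a water puff or gentle touch to the head or intact tail, leaving a minute between trials. Responding cells should rise roughly 10% or more.
3. Draw tight ROIs and subtract nearby background, since haze can shrink real responses to a few percent. Check for saturated pixels, and lower the LED if the baseline fades. Your 10 Hz is fine.
4. If it's still flat, add about 100 µM NMDA and watch for several minutes to see whether the cord can be driven directly.
5. Finish with Ringer's containing about 50 mM KCl, which should brighten healthy, loaded neurons.

If NMDA or KCl works, the dye is reporting, so concentrate on washout, stimulation and a gentler dissection. Look for blood flow near the cord as well as a heartbeat.

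If KCl fails too, suspect damaged cells or poor loading. Very bright, unchanging cells are often dying. For the next larva, dissect less deeply, use a fresh dye aliquot and, if it's an AM ester, allow 30 minutes after rinsing.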